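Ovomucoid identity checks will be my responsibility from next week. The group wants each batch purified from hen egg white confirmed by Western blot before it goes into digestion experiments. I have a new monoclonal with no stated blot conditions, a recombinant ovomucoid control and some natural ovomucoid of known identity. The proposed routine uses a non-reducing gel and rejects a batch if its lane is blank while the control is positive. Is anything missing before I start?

The rejection rule assumes that the antibody sees egg-derived protein whenever it sees the recombinant. The control can't promise that. It tells me only that the antibody and detection reagents are working.

I know of a system where the assumption fails. On non-reducing blots, monoclonal 1C4 detects recombinant Ara h 2 but gives nothing with natural Ara h 2 purified from roasted peanuts. The protein is there, and reducing it with DTT restores the signal. Whether other proteins and antibodies, including mine, behave that way isn't established. Nor should I just add DTT to everything, since reduction destroys some epitopes.

What this job needs first is a direct comparison using the known natural ovomucoid.

1. I will take two equal portions of it.
2. One gets a 4× buffer containing 200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue, diluted to 1×. The other gets the same recipe minus DTT.
3. I will heat both identically and run them in well-separated lanes of a single gel, so that reductant cannot creep into the untreated sample. I will include markers and the recombinant.
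4. I will transfer, block, probe and develop the membrane in one piece, so that both portions get the same treatment.
5. I will choose the conditions from the two natural lanes.

A band only with DTT would mean that the proposed routine gives false negatives and would throw out good batches, so I would reduce every sample. A band only without DTT would point to an epitope that needs its disulfides, so I would leave reductant out. Clear bands in both lanes would let the routine stand. With two blank lanes, I would have to troubleshoot the assay before judging any batch.

This gel goes first on Monday, and the batch checks will use whichever buffer reveals the egg protein.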